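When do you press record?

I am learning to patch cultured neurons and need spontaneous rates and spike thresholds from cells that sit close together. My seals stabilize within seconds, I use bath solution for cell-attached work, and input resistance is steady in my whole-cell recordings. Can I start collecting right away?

You could end up with rates too high and thresholds too low. The push of the pipette and its outflow trigger a calcium wave, and responding neighbors fire more readily for several minutes. Bath solution doesn't stop this, and input resistance doesn't reveal it.

Give every nearby cell 5 to 10 minutes, preferably 10, after your last seal or failed try. Delay cell-attached logging too, as a precaution. The evidence is limited to dense rat cortical cultures at room temperature, so check that your own rates and thresholds have leveled off by then.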